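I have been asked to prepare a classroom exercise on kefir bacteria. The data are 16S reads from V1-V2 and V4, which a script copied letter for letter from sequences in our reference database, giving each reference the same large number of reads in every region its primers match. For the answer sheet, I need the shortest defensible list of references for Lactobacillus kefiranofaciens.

The usual approach is to fit both regions jointly, which can backfire because the model fits read counts instead of intersecting lists. Regional PCR bias and sequencing errors can recruit extra references, so with laboratory reads I would also run each region alone and compare ambiguity.

These reads, however, are exact copies in balanced numbers. They never passed through a PCR or a sequencer, so there is no surplus or error to explain. I will run the joint reconstruction as usual and put its candidates on the answer sheet.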